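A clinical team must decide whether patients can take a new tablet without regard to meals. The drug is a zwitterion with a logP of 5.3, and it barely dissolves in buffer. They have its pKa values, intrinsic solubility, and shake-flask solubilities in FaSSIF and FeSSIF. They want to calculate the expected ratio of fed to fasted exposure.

The ratio's denominator depends on fasted solubility. Adding aqueous and micellar drug gives S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), with neutral and ionized aqueous solubilities S0 and Si, partition coefficients Kn and Ki, and bile salt molarity B.

Nothing here represents oleic acid, which standard media lack and which can halve fasted solubility. Standard coefficients can therefore inflate the denominator, hiding a food effect.

Measure both media with and without oleic acid/cholesterol (fasted 0.53/0.027 mg/mL, pH 6.5; fed 6.5/0.72 mg/mL, pH 5). Fit and simulate the standard and supplemented pairs separately. Evidence is thin, so report both ratios until fasted clinical data arrive.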